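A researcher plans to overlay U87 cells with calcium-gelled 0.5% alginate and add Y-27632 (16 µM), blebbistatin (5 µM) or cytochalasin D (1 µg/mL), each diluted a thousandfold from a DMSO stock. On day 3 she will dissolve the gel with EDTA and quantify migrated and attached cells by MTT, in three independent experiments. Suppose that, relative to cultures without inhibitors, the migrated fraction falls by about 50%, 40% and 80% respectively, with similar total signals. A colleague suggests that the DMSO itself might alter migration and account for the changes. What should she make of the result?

She should read the result as the inhibitors reducing migration into the gel. DMSO is a very unlikely explanation.

A thousandfold dilution gives 0.1% DMSO, which U87 and most other cell lines tolerate well over three days. Solvent effects on growth and motility generally become a concern at around 0.5 to 1% and above. To account for these results, 0.1% would have to cut migration by 40% or more, which is implausible. All three treatments also contain the same amount, so it cannot explain why cytochalasin D has about twice the effect of blebbistatin. The similar total MTT signals argue against substantial killing or growth inhibition by either the solvent or the drugs. Adding 0.1% DMSO to the controls is easy and good practice, but should not change the interpretation.

The pattern fits the drugs' actions. Y-27632 inhibits ROCK, blebbistatin inhibits myosin II, and cytochalasin D disrupts actin polymerisation. Movement of U87 cells into the alginate therefore depends strongly on actin assembly, with a substantial contribution from ROCK and myosin II contractility.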